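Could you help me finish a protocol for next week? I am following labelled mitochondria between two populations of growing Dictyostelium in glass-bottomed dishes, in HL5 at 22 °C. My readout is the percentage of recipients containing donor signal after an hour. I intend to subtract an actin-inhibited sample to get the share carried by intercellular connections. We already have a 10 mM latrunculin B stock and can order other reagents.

Please order cytochalasin D and use it at 50 µM for that sample. Latrunculin B boosts Dictyostelium tube numbers some 25-fold, and those tubes can contain mitochondria, so your subtraction could even come out negative. Latrunculin A also permits tubes.

1. Make a 20 mM cytochalasin D stock. Set up vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and the combination, all at 0.35% DMSO.
2. Pretreat for 30 minutes, then mix the populations, maintaining the drugs throughout.
3. Record live stacks at 0.2–0.5 µm intervals, taking at least ten fields per arm on three separate days. Use brightfield to help identify elevated bridges.
4. Score tubes and connected cells per 100 cells. Proceed if latrunculin alone yields many and both cytochalasin arms yield virtually none. Otherwise, revisit imaging, dose or timing.
5. Subtract the percentage of positive recipients in cytochalasin D from that in vehicle.

Describe the difference as cytochalasin-sensitive, since feeding and motility may also decline. This control has limited backing and its effect on transfer is untested, so look directly for mitochondria passing between cells.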